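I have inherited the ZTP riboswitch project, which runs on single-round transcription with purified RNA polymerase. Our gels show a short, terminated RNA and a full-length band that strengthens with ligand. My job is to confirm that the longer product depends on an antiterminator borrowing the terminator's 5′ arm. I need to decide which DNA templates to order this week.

Ordinarily I would flip the whole overlap, but a fully complementary hairpin can still fail to stop polymerase. Four flips beside the loop may already produce full-length RNA where I expect termination. Evidence for that number is slim, so my gels must set the limit.

I'll order one, two, three and more flips, counting separately from both ends. Each template, wild type too, gets a partner lacking the aptamer and upstream antiterminator strand. I want the smallest mutants that terminate despite ligand and whose partners terminate normally.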